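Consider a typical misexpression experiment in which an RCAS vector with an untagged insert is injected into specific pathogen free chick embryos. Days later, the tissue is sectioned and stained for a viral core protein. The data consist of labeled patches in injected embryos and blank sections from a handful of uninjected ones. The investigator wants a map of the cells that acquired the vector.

Start with the sources of signal. A cell can make Gag from the vector or from inherited proviruses, which nearly all chickens carry regardless of SPF status. Both sources yield p19 and p27, and both can produce small, clone-like patches. Neither a second Gag antibody nor patch shape separates them.

Next consider the controls. If a fraction p of embryos expresses endogenous Gag, n controls are all blank with probability (1−p)^n. For p = 1/3 and n = 4, that is about 20%. Because expression varies within flocks, each injected embryo still carries its own risk.

A valid marker must therefore differ between the sources. Envelope gp85 does, since common vectors are subgroups A–D and the endogenous loci are E.

It follows that you should identify your vector's subgroup and map it with matching antiserum or a probe against subgroup-specific gp85 regions. Require signal in known infected tissue and none in uninjected Gag-positive tissue, with a secondary-only control for antiserum. This argument fails for subgroup E vectors, and transgene expression needs its own assay.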